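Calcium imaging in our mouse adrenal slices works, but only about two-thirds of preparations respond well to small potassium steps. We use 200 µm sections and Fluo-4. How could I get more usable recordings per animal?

Two-thirds is a reasonable yield for small potassium steps, so I would aim for modest gains, in this order.

1. Protect the tissue during cutting. Trim fat without nicking the capsule, embed in about 3% low-melting agarose cooled to 37°C or just below, and cut slowly in ice-cold, gassed solution with a fresh blade. Allow 30 minutes of warm recovery.

2. Get more slices. Embed both glands together and try 120 to 150 µm, returning to 200 if rosettes are damaged. Stagger loading so that slices do not wait in dye.

3. Load lightly. Start with about 5 µM Fluo-4 AM and 0.02% Pluronic for 30 to 45 minutes, then wash for 20, since excess dye buffers small signals. Cal-520 is worth trying if retention is poor.

4. Standardize recording. Hold baseline potassium near 3 mM, keep the temperature steady at 32 to 37°C, and image intact rosettes below the cut surface with minimal light.

Finish each recording with 15 mM potassium. A strong response suggests a sensitivity or solution exchange problem, whereas bright, unresponsive cells suggest damage and dim ones suggest poor loading. Use this challenge as your inclusion criterion to avoid selecting on the response you are measuring.

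If weak responses in healthy slices cluster by animal, check whether those mice are males. Small potassium steps induce Cyp11b2 less readily in isolated male tissue, although calcium signals may not follow suit.

If loading remains the limit, glomerulosa-targeted GCaMP6 is worth the breeding for a long project.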